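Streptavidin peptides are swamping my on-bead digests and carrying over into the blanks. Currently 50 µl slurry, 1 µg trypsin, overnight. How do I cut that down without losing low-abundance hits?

I'd use fewer beads and shorten their exposure to trypsin, then finish the digest off the beads. An overnight digest on 50 µl gives trypsin plenty of streptavidin and plenty of time.

1. Titrate the beads. Try 10, 20 and 50 µl of slurry with your usual lysate input, and blot the flow-through with streptavidin-HRP. Use the smallest volume that depletes the signal, which protects your weak hits. Remove free biotin beforehand so it doesn't use up capacity.
2. Wash out the detergent, then digest with about 0.4 µg trypsin in 80 µl of 2 M urea and 50 mM Tris, pH 8, shaking for 1 h at 25 °C. Folded streptavidin is fairly resistant, so avoid heating.
3. Collect the supernatant and pool it with two small bead rinses. Clear it again on the magnet or through a spin filter, because stray beads will keep shedding peptides.
4. Reduce and alkylate the supernatant, add 0.5 µg trypsin and digest overnight. Acidify and desalt as usual, using low-binding tubes throughout.
5. Clean up the LC with a couple of high-organic sawtooth washes and a stronger needle wash, replacing the trap if carryover persists. Run controls before baits, with washes between groups.

Compare the old and new methods on a split lysate, judging by the intensities of known weak interactors as well as the fall in streptavidin. Keep the beads and boil a portion in SDS buffer for a silver-stained gel to see how much was left behind.

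If streptavidin still dominates, protease-resistant beads with chemically modified lysines and arginines are the best next step, though you should recheck their capacity. If the short digest loses hits, elute at 95 °C in SDS with excess biotin and clean up by SP3 or S-Trap, accepting that heating releases some streptavidin too.

Keep streptavidin in your search database so its spectra aren't misassigned. An exclusion list saves some sequencing time, but won't fix ion suppression or carryover.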